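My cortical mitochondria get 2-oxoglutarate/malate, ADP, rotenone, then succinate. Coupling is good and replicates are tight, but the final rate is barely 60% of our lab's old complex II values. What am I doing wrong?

Your mitochondria are probably fine, and the likeliest culprit is the 2-oxoglutarate. Through aspartate aminotransferase, it probably raises oxaloacetate, which inhibits complex II even with rotenone present, whereas glutamate removes oxaloacetate.

Split one preparation between your sequence and one starting with 10 mM glutamate and 2 mM malate. If that restores the rate, switch to glutamate and study 2-oxoglutarate separately. Repeat any group comparisons rather than rescaling them, since the inhibition can hide differences.

Millimolar malate also depresses succinate respiration, so old values from succinate and rotenone alone aren't comparable. Try 0.5 µM rotenone first, then 10 mM succinate and ADP. If only that works, measure complex II separately, or cut malate to 0.5 mM, titrate succinate towards 50 mM and allow several minutes for reactivation.

If only the longer sequences stay low, also check for exhausted ADP or low oxygen. If all are low, make fresh, neutralised succinate and check whether the old values used uncoupler, a different temperature or Percoll-purified mitochondria, which respire faster per milligram.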